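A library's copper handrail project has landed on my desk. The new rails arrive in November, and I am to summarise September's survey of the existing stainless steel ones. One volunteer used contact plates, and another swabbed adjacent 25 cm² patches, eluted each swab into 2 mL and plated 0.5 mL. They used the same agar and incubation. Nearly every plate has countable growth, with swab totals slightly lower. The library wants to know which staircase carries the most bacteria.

Every September sample came from stainless steel, since the copper has not arrived yet. That settles how I can treat the two sets of counts.

I would be wary if these were copper rails. There, contact plates can give hundreds of times more colonies than swabs, probably because cells injured by the metal recover on gel but die during swabbing and elution. Steel does not inflict that injury. I expect only ordinary collection differences, such as cells left in the swab tip, and slightly lower swab totals fit that expectation. The usual analysis will do.

First, I will put everything in the same units. A quarter of each swab's liquid was plated, so I multiply its colony count by four and divide by 25 to get CFU per cm². For a contact plate, I divide the count by the agar area.

Second, I will check the sampling sheets for time of day and time since cleaning, because a freshly wiped staircase would look misleadingly good. Any blank plate gets recorded as below detection. For swabs, one colony corresponds to 0.16 CFU per cm².

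Third, I will take log10 of the densities and calculate a mean and confidence interval for each staircase, keeping the method labels. Adjacent patches describe the same location, so I will not count them as independent sites.

Fourth, I will rank the staircases and see whether both volunteers' results give the same order. Where the differences are small compared with the scatter between locations, I will say that the survey cannot separate them.

I can write this up from the data in hand, without a special correction or extra sampling. Any agreement between the methods applies to these steel rails, and a survey of the November replacements would need its own check.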